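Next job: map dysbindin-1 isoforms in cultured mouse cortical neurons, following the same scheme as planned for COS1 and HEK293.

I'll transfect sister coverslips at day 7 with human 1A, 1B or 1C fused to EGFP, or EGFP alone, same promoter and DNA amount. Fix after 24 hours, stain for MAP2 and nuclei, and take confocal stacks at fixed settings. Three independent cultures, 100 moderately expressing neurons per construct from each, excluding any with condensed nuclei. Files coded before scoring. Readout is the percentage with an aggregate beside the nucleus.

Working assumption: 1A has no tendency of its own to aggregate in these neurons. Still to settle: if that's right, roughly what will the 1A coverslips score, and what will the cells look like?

A soluble protein could score positive if its tag drove clumping. EGFP dimerises weakly, with a dissociation constant of roughly 100 µM, whereas moderate expression probably gives roughly 1 to 10 µM. Only a small fraction would pair through the tag, and pairing alone does not build an inclusion. EGFP alone measures the background, although it cannot exclude every effect specific to a fusion.

Overexpressed 1A could also outnumber its BLOC-1 partners. A juxtanuclear aggregate would then require the surplus to become insoluble and accumulate faster than it is cleared. That is unlikely in moderately expressing cells after only 24 hours without proteasome inhibition, and excluding condensed nuclei removes many dying cells with misleading bright clumps.

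If the assumption holds, the 1A coverslips should score at or near zero, roughly 0 to 5 neurons per 100, similar to EGFP alone. Fluorescence should be largely diffuse through the soma and MAP2-positive dendrites, possibly with some nuclear signal and fine puncta, but without a compact bright body beside the nucleus. EGFP alone should fill both nucleus and cytoplasm evenly. The plan can proceed as written.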